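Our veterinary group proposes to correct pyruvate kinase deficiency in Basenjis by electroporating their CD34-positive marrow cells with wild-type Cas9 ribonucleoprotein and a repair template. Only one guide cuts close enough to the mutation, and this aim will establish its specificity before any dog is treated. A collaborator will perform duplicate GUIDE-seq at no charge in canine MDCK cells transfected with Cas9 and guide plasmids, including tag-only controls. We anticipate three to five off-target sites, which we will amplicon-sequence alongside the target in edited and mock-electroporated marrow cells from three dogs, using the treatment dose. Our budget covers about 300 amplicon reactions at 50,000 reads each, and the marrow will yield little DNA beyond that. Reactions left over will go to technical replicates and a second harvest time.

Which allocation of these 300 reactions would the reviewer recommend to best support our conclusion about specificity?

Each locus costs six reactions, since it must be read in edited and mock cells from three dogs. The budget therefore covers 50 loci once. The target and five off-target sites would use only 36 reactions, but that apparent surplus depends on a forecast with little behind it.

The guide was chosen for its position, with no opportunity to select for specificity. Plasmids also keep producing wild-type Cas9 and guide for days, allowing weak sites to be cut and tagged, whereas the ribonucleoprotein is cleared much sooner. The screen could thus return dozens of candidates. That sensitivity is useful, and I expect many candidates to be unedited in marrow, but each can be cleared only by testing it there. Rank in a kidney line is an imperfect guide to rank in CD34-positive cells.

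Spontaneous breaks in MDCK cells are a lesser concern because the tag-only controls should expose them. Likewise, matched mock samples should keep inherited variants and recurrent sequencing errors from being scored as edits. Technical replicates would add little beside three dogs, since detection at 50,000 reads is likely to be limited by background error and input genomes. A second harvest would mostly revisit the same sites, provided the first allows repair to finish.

The more important question is whether a site could be edited in marrow without appearing on the list at all. GUIDE-seq records only breaks that capture its tag, so infrequent cuts can escape both duplicates. A site that is inaccessible in kidney cells may also be open in progenitors, and Basenjis may carry sequences that MDCK cells lack. Longer Cas9 exposure does not guarantee that these will be found. Whether the screen returns three sites or thirty, all could be negative in marrow while an unlisted site is edited.

The panel therefore needs an independent source of candidates, and a genome-wide homology search allowing up to three mismatches costs no marrow DNA. I recommend 270 reactions for 45 loci across all six samples at one harvest, comprising the target, the GUIDE-seq hits and about 40 predicted sites, retained even if negative in MDCK. If the screen returns many hits, a substantial share should still go to predicted sites. The remaining 30 reactions should confirm weak signals, and the conclusion should state the sites tested and the detection limit.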